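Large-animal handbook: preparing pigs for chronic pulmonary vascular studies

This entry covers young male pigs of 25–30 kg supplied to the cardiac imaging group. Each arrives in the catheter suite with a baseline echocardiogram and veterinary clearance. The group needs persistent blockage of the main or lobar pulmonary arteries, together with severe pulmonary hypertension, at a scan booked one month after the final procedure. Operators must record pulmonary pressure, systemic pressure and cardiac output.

1. Prepare thirty 15 cm lengths of sterile size 0 silk per session. Long strands alone make lasting central plugs, whereas clot dissolves and beads, even with short silk, usually undershoot.
2. Maintain normocapnia on room air under anesthesia, because altered vascular tone distorts readings.
3. Fit a long 6 Fr pulmonary sheath with a Y-connector and pressure catheter, so that the response guides dosing.
4. Flush each strand separately and forcefully from a 10 mL saline syringe. Most sessions need 15–30.
5. Work left, right, then left, a week apart. Spare the right cranial branch to receive diverted blood.
6. Finish when mean pulmonary pressure exceeds 40, 45 or 50 mmHg, respectively. Finish earlier for declining output, mean systemic pressure below 60 mmHg or total occlusion. Fatal right ventricular failure remains possible.
7. Expect roughly 50 mmHg four weeks afterward. If pressure is low, locate the plugs angiographically before adding anything, since placement may be the cause.
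8. Pilot any change of breed, size or sex, because supporting evidence is narrow.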